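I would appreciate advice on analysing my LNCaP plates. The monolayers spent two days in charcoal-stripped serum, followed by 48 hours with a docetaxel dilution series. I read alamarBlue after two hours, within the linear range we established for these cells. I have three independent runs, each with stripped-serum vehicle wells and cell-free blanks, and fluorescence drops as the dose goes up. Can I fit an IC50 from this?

Yes, you can fit it in the ordinary way. The time to distrust alamarBlue in androgen-deprived prostate monolayers is when they receive abiraterone acetate or enzalutamide, which can increase the signal without adding cells. Your drug is docetaxel, a taxane. With docetaxel, fluorescence and DNA fall together, so the dye remains a useful proxy for cell number.

Subtract the appropriate blank from every well, and divide by the mean of the blank-corrected stripped-serum vehicle wells on the same plate. Average the technical replicates, then fit a four-parameter logistic curve against log concentration for each run. Check that your doses define both plateaus. If the lower plateau sits well above zero, state whether your IC50 means the curve's midpoint or the concentration giving half the vehicle signal.

Report the geometric mean of the three estimates with a confidence interval, along with the serum conditions and exposure time. You can read the decline as fewer viable cells than in vehicle. To say that cells died, as opposed to stopped dividing, you would need a death assay.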